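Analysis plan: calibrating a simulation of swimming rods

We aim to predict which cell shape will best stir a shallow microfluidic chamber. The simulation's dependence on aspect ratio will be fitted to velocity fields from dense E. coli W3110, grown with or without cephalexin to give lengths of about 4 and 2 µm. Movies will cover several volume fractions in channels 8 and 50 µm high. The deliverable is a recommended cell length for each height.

Input strain. Cephalexin is known from practice to be capable of sharply increasing wild-type clumping. A fit would absorb that stickiness into the aspect-ratio term and carry it into every prediction. Both lengths will therefore come from the Antigen 43 deletion, W3110 Δflu. This choice follows successful use, without a direct comparison of clumping in treated mutant and parent.

Admission of data. Treated and untreated cells will be washed identically, matched at the highest volume fraction, and inspected microscopically over the full recording period. We will count clusters that hold together, excluding transient swirls. Normal swimming speed will not qualify a batch. If either suspension clumps, we will withhold the pair, try debris removal or drug-free elongation, and inspect again.

Fitting. Lengths will be paired by channel height and volume fraction, calculated as number density times mean cell volume. Long cells need roughly half the number density.

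Interpretation. In this mutant, doubling length weakens collective motion at 50 µm and leaves it unchanged at 8 µm. Weak flow is thus no reason for exclusion, and all dispersed, normally swimming pairs will enter the calibration.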